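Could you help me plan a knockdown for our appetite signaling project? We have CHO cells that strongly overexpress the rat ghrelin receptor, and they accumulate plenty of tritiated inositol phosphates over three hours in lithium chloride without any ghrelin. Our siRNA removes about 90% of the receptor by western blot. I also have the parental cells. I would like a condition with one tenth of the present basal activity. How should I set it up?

Most people would use the siRNA as it stands, expecting a tenth of the protein to give a tenth of the activity. You could instead retain about half. A highly constitutive receptor can act as though it has a large reserve, probably because a little receptor nearly saturates the pathway. That estimate comes from limited evidence on US28, so calibrate your ghrelin receptor cells.

1. Titrate the siRNA widely, including a nontargeting control.
2. Quantify the remaining protein fraction, R, using lysate dilutions and several exposures.
3. In matched wells, divide inositol phosphate counts by total incorporated label.
4. Calculate remaining activity as S = (knockdown − parental)/(control − parental).
5. Plot S against R and fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal.

If K is near 0.1, your target requires removing about 99% of the protein, possibly more, so verify that end of the curve directly. If the siRNA cannot get there, start from a clone with much lower expression.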